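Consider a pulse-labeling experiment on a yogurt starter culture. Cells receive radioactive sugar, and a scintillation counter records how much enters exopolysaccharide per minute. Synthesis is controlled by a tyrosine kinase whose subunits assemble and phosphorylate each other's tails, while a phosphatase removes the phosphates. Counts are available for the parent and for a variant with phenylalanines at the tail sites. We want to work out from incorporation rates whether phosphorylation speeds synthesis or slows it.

Let f be the fraction of tails gripping a neighbor through a tyrosine hydroxyl. If gripping and released subunits support rates A and B, then, at equal protein abundance,

rate = B + f(A − B).

Removing phosphate raises f. Phenylalanine lacks the hydroxyl and lowers f, as phosphorylation does, so it gives the wrong sign.

Therefore vary f with the tyrosines retained. Raise it by changing the Walker A lysine to alanine, and lower it by deleting the phosphatase. Rates ranking inactive kinase > parent > deletion imply inhibition, and the reverse implies stimulation. Combining both mutations should reproduce the inactive kinase's rate, since no phosphate remains to remove.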